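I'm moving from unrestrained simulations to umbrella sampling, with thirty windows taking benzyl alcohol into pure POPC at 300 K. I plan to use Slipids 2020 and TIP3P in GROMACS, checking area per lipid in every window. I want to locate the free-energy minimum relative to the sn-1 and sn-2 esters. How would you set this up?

Build every window with the original Slipids POPC parameters. In solute-free POPC at 300 K, the update gains accuracy in headgroup and glycerol order, loses it along sn-1, and brings both esters to one depth without changing the area. Expect that overlap in your windows too, although its effect on the free-energy profile isn't established. The glycerol refit might be responsible, or a faulty torsion in the release or topology, but the original avoids the defect either way. Set both cutoffs to 1.4 nm and locate your minimum against the original's two ester positions.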